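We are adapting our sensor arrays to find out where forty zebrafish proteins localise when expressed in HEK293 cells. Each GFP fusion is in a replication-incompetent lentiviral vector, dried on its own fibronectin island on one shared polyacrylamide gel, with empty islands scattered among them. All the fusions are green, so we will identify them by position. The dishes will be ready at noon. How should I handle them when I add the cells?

Pipette the suspension gently onto the dry print, wait 30 minutes with the dish motionless at room temperature, then incubate it in that same medium. Skip the customary washes before seeding and after attachment. The vector largely holds its position when undisturbed, while washing can spread constructs between islands, making you credit a pattern to the wrong protein. The gel already keeps growth on the islands. Support for this is qualitative and from one laboratory, so check the fraction of green cells on your empty islands before trusting the assignments.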